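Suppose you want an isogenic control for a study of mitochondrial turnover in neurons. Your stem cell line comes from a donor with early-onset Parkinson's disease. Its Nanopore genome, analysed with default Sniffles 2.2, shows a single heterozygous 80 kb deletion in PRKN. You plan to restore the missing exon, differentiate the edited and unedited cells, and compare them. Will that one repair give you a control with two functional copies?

That depends on the other allele, which remains undetermined. Sniffles can report your deletion while its coverage filter rejects a larger one, leaving your "repaired" cells still mutant. Before ordering reagents, plot binned depth through PRKN and several surrounding megabases. Relative to diploid depth, 0.5 suggests deletion, 1.5 duplication and 2 triplication. Call again with `--long-del-coverage 1.5`, which can recover the lost deletion, and demand supporting depth and junction reads. Large gains may show only in depth, even after tuning and realignment. Phase whatever you find, and then design the repair.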